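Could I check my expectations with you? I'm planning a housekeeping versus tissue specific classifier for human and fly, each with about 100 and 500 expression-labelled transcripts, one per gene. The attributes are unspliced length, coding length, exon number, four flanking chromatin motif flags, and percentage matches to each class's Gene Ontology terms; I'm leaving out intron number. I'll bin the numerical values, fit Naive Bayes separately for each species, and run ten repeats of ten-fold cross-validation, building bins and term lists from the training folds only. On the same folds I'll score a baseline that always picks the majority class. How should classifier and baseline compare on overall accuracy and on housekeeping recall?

Let's start with the baseline. Taking 100 housekeeping and 500 tissue specific genes, we get about 83% accuracy and zero housekeeping recall by always choosing tissue specific. Our classifier beats that accuracy whenever it finds more true housekeeping genes than it falsely calls, meaning precision above 50%.

Naive Bayes is built for attributes that are independent within each class, and our two lengths and exon number are correlated. We will count gene size more than once and get overconfident probabilities. To erase the advantage, though, that repetition must push many genes across the decision boundary against the other evidence. With three overlapping size measures, intron number omitted, and separate information from function and motifs, a modest cost is more likely.

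We also inherit the idea that housekeeping genes are compact, which comes largely from human data and need not transfer to fly. Fitting each species separately handles this, since a weak attribute simply contributes little. Gene Ontology should help in both, because translation and core metabolism differ from specialised tissue functions.

Finally, we assume that training and test attributes behave alike. Each training gene contributes terms to its own class list, so its match will look better than a new gene's. This can cost recall, particularly with many rare terms, but common terms should still transfer, and the held-out scores remain honest. Computing each training gene's match with its own contribution removed avoids the mismatch.

We should therefore expect the classifier to beat the baseline on both measures in both species, modestly on accuracy and greatly on housekeeping recall. As a rough illustration, recovering 60 housekeeping genes with 25 false positives gives 89% accuracy and 60% recall, against 83% and zero. The exact margins depend on the data, but recall is where we should see the clearest gain.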